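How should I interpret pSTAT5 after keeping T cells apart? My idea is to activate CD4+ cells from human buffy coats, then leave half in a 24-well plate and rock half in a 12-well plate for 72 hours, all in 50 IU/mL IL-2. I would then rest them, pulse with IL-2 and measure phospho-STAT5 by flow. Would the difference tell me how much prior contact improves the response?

Your pSTAT5 signal arises when IL-2 engages its receptor, and sensitivity to low doses depends on how much CD25 the cells carry. Several days of rocking can reduce surface CD25 and ICAM-1, even at your IL-2 concentration. You would also be giving the rocked cells about twice the area, which might lower the markers by itself. A weaker signal therefore wouldn't isolate the contribution of contact.

Not every lab sees the same shift, so measure yours. Activate cells from about three donors and divide each batch between rocked and unrocked 12-well plates at the same volume, density and feeding. Keep the unrocked 24-well plate as a third condition. Make sure rocking breaks up clusters without costing viability.

Stain both markers at the split, at 48 hours and just before the pulse. Use intensity across all live cells, because dimmer cells can still count as positive. Calculate log2(rocked / unrocked) per donor, and size the full experiment from the mean and spread.

If all three conditions agree, proceed as planned. If only well size matters, use matching plates. If rocking shifts either marker, report that your pSTAT5 difference may involve agitation and cell state as well as contact.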